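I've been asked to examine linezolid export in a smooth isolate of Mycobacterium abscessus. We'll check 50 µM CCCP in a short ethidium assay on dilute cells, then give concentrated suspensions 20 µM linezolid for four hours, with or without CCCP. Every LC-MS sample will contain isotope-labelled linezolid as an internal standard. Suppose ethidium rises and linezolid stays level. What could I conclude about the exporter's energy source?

Ion suppression could hide a difference between extracts, but the labelled standard corrects for it.

The weaker link is that the positive control and the real test are different experiments. They differ in substrate, cell density and duration. A control vouches for an inhibitor under its own conditions, and silence elsewhere could mean either that the target is uninvolved or that the treatment failed to expose it.

I'd be tempted to argue that ethidium proves the gradient is gone, that linezolid export therefore doesn't need it, and that ATP must supply the energy. That would send me after ABC transporters and could exclude the very protein I want.

In this species, that pattern can occur even though depleting an MmpL transporter, from a proton-driven family, raises linezolid. Perhaps substrates differ in their sensitivity to the gradient, or perhaps dense cells and long incubations weaken CCCP. The reason is unresolved. I should match the conditions, but even then I could write only “no detectable CCCP effect”.

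To get further, I'll keep all families in play and deplete candidates by inducible CRISPR interference for 18–24 hours, with a non-targeting control. Half of each culture gets 4% paraformaldehyde for an hour before the drug assay. If the depleted-to-undepleted accumulation ratio exceeds one only in live cells, efflux is likely; if it does so in fixed cells too, I'll suspect permeability. Then I'll add back a guide-resistant gene with its operon partner, beside a similarly expressed inactive mutant, and ask whether only the active protein lowers linezolid.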